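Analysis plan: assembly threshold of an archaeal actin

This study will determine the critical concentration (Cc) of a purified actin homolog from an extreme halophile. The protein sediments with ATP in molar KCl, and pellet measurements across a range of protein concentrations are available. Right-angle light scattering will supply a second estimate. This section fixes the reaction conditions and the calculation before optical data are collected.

The standard procedure adds ATP and watches scattering rise within minutes, but an actin of this kind can sediment without ever giving a detectable signal. A flat trace will therefore not count as failure to assemble.

We will first test the highest protein concentration with and without 17.6% PEG 8000, using 3 mM MgATP and matched ADP and protein-free controls. PEG will be retained only if needed, at a level giving a clear ATP signal, near-background ADP readings and no KCl crystals. Final salt will be recorded. This pilot is required because the conditions derive from a single protein.

Samples bracketing the sedimentation threshold, several of them below it, will incubate for three hours at 37 °C. Endpoints will be read at 90° and 315 nm, with later readings to verify stability. Intensities corrected with matched blanks will be fitted to I = b + m·max(0, C − Cc), where C is total protein.

Because crowding can move the threshold, we will also report the x-intercept of pelleted versus total protein without PEG. Both estimates will be labelled apparent.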